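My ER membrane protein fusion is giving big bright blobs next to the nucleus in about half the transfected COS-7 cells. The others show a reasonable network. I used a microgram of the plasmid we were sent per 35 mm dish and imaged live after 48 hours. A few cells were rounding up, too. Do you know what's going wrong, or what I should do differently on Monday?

Those blobs are most likely whorls of stacked ER, called organized smooth ER. They form when an overexpressed membrane protein carries a tag that sticks to itself and zips membranes together. Heavy expression would also explain the rounding.

For Monday:

- Check the tag, sequencing the plasmid if necessary. EGFP, EYFP and ECFP dimerize weakly, which the A206K mutation fixes.
- Transfect 50, 100 and 250 ng per dish, made up to 1 µg with empty vector.
- Image at 16 to 24 hours, choosing the dimmest cells you can measure. Set the exposure on those, since bright ones draw the eye.
- Include a little luminal ER marker in another colour.

Smooth, marker-positive ovals or rings in the brightest cells support whorls. If you bleach part of one, it should usually recover. An immobile lump by the centrosome suggests an aggresome of misfolded protein, so try moving the tag to the other end, keeping targeting and retrieval signals clear. A ribbon on one side of the nucleus could be Golgi, which GM130 staining will settle.

If the tag dimerizes, start recloning with mEGFP even if less DNA helps. Should blobs persist after that, move to a weaker or inducible promoter, or a low-expressing stable line.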